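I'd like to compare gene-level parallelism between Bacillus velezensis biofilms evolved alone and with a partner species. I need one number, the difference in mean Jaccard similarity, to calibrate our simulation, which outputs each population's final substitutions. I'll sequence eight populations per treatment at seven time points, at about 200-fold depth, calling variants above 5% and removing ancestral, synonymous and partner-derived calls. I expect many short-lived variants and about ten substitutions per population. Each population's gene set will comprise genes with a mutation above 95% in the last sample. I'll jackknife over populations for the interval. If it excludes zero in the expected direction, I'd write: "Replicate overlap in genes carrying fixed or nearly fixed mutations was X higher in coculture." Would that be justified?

Let's start with what the number counts. A gene enters a population's set when nearly all the reads at some site carry a mutation in the final sample, and Jaccard then divides the genes two populations share by the genes found in either. So it measures overlap among completed or almost completed sweeps.

Could something else look like that? Ancestral variants would create shared genes everywhere, and partner reads could do so in coculture alone, but you're removing both kinds of call. The many short-lived variants would swamp a set pooled across time points, but they can't enter yours unless they're above 95% at the end. As for sampling noise, at 200-fold depth a fixed mutation would need about ten contrary reads to drop out, while one at 85% sits about four standard errors below the cutoff. Only borderline cases should flicker.

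What could be there and go uncounted? Biofilms can maintain coexisting lineages, so the same gene might be hit in every replicate and never reach 95%. If the partner encourages that, overlap among fixed mutations could differ a lot from overlap among all adaptive ones. That would worry me if you were claiming more parallel adaptation in general. But your sentence says fixed or nearly fixed, and your simulation outputs final substitutions, so those lineage-restricted mutations fall outside both.

Then there's set size. With about ten substitutions each, empty sets are unlikely, though one treatment could collect more hitchhikers and so have a lower Jaccard. That would still be a real difference in overlap. You aren't attributing it to a mechanism, and the same statistic computed on the simulation's nonsynonymous substitutions responds to set size in the same way.

Finally, the 28 pairs per treatment aren't independent, since each population appears in seven of them. Dropping whole populations in the jackknife respects that. With eight per treatment the interval will be approximate, and it may be wide, because one extra shared gene moves a pair's score by about 0.06. That limits precision without changing what you're estimating.

So yes, if the interval excludes zero in that direction, the sentence is justified as written. Go ahead as planned, and use X with its interval for the calibration.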